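Dear student,

One small patch of HIV integrase grips both viral RNA and a host protein, INI1. Mutate it to remove RNA binding, and INI1 binding goes too, so the resulting defects cannot be assigned to RNA alone.

Likewise, replacing every aromatic residue in the floppy segments of the protein TDP43 prevents droplets and impairs RNA splicing. But two of those residues support splicing separately, and a narrower replacement blocks droplets while largely preserving it. In both cases, two jobs are lost and one is blamed.

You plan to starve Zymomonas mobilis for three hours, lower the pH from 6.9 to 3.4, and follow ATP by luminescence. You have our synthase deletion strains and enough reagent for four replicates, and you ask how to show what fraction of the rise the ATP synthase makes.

An F1 deletion would be your overly broad mutation, with substrate-level ATP production as the second job. Once starved, it responds weakly even to glucose, so its flat acid trace could flatter the synthase. Here, though, we cannot point to shared residues, because the reason is unknown.

Run the FO deletion as well. It responds normally to glucose, yet retains a smaller, unexplained rise after acid. Give portions of all three starved strains acid, mock treatment or 5 mM glucose, and compare mock-corrected ATP per biomass. Make your provisional subtraction only with a mutant whose glucose response equals the wild type's. If neither manages that, please don't quote a fraction.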